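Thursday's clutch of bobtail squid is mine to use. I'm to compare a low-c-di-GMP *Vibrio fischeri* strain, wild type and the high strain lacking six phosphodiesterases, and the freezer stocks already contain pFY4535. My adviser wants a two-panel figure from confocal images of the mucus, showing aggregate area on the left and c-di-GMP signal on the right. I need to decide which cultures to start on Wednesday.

I need the three strains with GFP-only pVSV102 as well. Although pFY4535 works in culture, the high strain carrying it makes only small, diffuse groups in squid, which would wrongly mark it as a weak aggregator. The left panel will come from separate GFP animals at three hours, with empty animals counted as zeros. The right panel will omit the high strain and show the others wherever their aggregates match the GFP reference. On Wednesday I'll start all three GFP strains, plus the low and wild-type sensor strains.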